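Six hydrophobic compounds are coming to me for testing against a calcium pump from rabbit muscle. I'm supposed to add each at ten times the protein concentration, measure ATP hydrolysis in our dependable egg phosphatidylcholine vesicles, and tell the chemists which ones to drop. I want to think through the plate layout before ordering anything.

Dependable vesicles could still make me discard a real inhibitor. G907 inhibits MsbA at tenfold excess in POPE/POPG but needs around 300-fold for a substantial effect in DMPC/DMPA. Whether calcium pumps share that sensitivity is an open question, so I'll also order lipids resembling sarcoplasmic reticulum. Each compound gets 0, 10, 100 and 300 equivalents in both membranes, with solvent, lipid-to-protein ratio, temperature and preincubation held constant. No response anywhere means checking compound and assay. Low-dose responses in both mean keeping our vesicles. If the muscle-like membrane responds at much lower doses, I'll screen there.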